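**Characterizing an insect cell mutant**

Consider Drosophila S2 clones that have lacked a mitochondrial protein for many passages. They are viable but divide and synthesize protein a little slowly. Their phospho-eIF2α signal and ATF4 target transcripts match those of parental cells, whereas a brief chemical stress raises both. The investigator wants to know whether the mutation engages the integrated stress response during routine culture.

Measure ATF4 translation with a two-color flow cytometry reporter. Adaptation can hide weak activation from blots and transcript assays, however well they register acute stress. Place a red fluorescent protein behind the fly ATF4 leader, retaining its upstream open reading frames, and drive GFP from another copy of the same promoter. Compare median per-cell red/GFP with same-day parental values on four days, inspecting each color as well. Activation is supported when independent clones show a repeatable increase that both ISRIB and gene restoration reverse. Because the supporting evidence is limited and comes from human cells, first verify reporter induction and ISRIB activity in S2 cells.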